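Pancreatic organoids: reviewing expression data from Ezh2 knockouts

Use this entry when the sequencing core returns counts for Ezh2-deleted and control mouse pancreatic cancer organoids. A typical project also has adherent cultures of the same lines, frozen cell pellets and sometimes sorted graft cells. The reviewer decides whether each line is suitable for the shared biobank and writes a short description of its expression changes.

1. Approve knockouts on EZH2 protein loss and reduced bulk H3K27me3. Demanding Hox induction can exclude good lines. In mouse lung adenocarcinoma, that response belongs to monolayers, while null organoids preserve the mark at Hox promoters and leave the genes off.
2. Analyze organoids, adherent cultures and grafts against their own controls. A combined comparison can hide changes that run in opposite directions.
3. Look up Hox counts in the unfiltered table. Enter "unexpressed" where both genotypes sit at background, because ratios of stray reads mean nothing.
4. Examine pancreatic lineage genes for responses. These would be the counterparts of Foxp2, which loses the mark and rises in lung.
5. Map organoid H3K27me3 before listing likely direct targets. Require increased expression together with a peak that is lost or at least halved, since a bulk blot cannot reveal which promoters remain marked.
6. Record format, medium and observed Hox status in the biobank description. The lung pattern is not established in pancreas, and steps 3 and 5 show whether it applies.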